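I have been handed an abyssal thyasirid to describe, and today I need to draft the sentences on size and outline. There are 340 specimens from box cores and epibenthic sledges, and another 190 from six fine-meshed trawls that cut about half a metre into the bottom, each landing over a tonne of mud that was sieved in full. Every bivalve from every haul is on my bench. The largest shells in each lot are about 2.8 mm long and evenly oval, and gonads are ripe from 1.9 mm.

Those six trawls dug deep and brought up a great deal of mud, yet their shells stop at the same length as the rest. That settles how I can word this.

I would hesitate if I had only the cores and sledges. Sledges skim and cores cover little ground, so larger animals that were buried deeper, scarce or clumped could be missed at every station. Ripe gonads would be no reassurance, because bivalves can go on growing and changing shape after they first breed. I would then have to look for deep, bulky samples or leave full-grown size unconfirmed.

Here I already have those samples. They caught plenty of this species, so they were taken in its habitat, and they had a good chance of catching bigger individuals. All the bivalves came to me, so no large shells have been sent elsewhere under another name.

I will write an ordinary diagnosis: "Shell minute, to 2.8 mm, evenly oval; gonads ripe from 1.9 mm." Next I will pick one of the largest intact shells to illustrate adult form.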